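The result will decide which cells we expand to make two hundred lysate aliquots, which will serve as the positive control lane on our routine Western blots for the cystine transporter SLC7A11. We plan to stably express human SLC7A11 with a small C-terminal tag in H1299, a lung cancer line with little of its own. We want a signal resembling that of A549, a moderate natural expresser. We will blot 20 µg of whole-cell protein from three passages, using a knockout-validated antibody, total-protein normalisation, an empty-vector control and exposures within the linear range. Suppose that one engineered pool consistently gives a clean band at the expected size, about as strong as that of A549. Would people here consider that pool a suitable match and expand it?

A positive control lane has to show that transfer and detection worked, with a band in the right place at a useful exposure. Is there any reason why an engineered H1299 pool could match A549 in this test and still fail at that job?

The engineered protein carries a tag, so could that mislead anyone? A small tag adds roughly one to three kilodaltons, which means a slight shift at most. It could interfere with an antibody that recognises the C terminus, making equal signals correspond to unequal amounts of protein. But signal is what needs matching here, and it has been measured directly. Knockout validation and the empty-vector lane together make the band's identity convincing.

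Does the different cell background matter? The two lines may differ in protein per cell, in their supply of the partner SLC3A2, and in how much transporter reaches the surface. I would care about that if the aim were equal cystine uptake. Whole-cell lysate, however, includes both surface and internal protein, and the aliquots will be loaded by protein mass, just as in the test. With total-protein normalisation and linear exposures, neither uneven loading nor saturation is a credible explanation for the match.

What about the pool being a mixture of strong and weak expressers? Lysis averages them, so only a drift in that average would matter. Two hundred lanes at 20 µg require 4 mg of protein. At roughly 0.2 ng per cell, that is about twenty million cells, or a few large dishes. Even several loads per aliquot would add only two or three doublings. A signal that holds over three passages has already lasted through a comparable amount of growth, and expression cannot drift once the cells are lysed.

Yes, I would consider that pool a suitable match, and I am confident that it will serve the purpose. Expand it and make the aliquots as planned.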